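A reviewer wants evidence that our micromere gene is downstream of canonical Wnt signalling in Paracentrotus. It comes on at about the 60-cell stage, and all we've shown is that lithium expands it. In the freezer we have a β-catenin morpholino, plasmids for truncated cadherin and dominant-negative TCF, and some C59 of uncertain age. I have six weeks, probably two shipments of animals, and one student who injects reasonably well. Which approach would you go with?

I'd inject truncated cadherin mRNA, with dominant-negative TCF as the supporting experiment. The cadherin sequesters β-catenin, including protein already made, and it's the standard test in urchins. The morpholino is also an option, provided it goes into unfertilized eggs. Fertilization triggers a burst of β-catenin translation, and about 20 minutes of that is enough to activate skeletogenic genes. Yours may behave similarly, so injecting it into zygotes risks a false negative even in animalized embryos. I'd skip even fresh C59, because it blocks Wnt secretion, and early nuclear β-catenin in micromeres is largely cell autonomous.

Before the animals arrive, verify both plasmids, make capped mRNA and test your primers and probe. Use the first shipment to titrate, starting at roughly 100, 250 and 500 ng/µl in the needle with fluorescent dextran, and inject just before or promptly after fertilization. Choose the lowest dose that gives normal cleavage followed by hollow, ciliated balls without gut or mesenchyme. Collect early samples at every dose, so the pilot can become your first replicate.

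With the second shipment, aim to reach three independent crosses, using siblings injected with equal amounts of GFP mRNA as controls. Sample just after onset and at early blastula, before loss of mesenchyme complicates interpretation. Take 50 to 100 embryos per condition for qPCR and about 30 for in situ. Include pmar1 or alx1 as a positive control for the block, and raise a few embryos from every session to confirm animalization. If injections are limiting, finish the cadherin replicates first.

Loss of expression with both constructs, alongside your lithium result, should satisfy the reviewer. If only cadherin works, check whether dominant-negative TCF lowered the control genes, since it may accumulate too late. If the cadherin mRNA gives trouble, make TCF your main experiment, backed by the morpholino injected before fertilization. Should the controls fall while your gene persists, its activation probably doesn't require this pathway.

Describe a positive result as dependence on β-catenin/TCF. Showing that the gene is a direct target would take binding-site mutations in a reporter, which goes beyond the request.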